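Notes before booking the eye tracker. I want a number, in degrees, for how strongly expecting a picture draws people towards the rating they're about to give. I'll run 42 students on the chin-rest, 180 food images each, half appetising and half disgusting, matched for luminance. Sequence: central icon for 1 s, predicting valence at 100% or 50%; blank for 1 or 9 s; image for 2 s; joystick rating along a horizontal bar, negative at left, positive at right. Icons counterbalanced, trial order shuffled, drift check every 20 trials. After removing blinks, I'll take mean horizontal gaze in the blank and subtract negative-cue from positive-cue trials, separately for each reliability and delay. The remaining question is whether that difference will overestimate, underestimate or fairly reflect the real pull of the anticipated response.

Anticipatory looking was developed with targets at learned locations, so I'm relying on a predictable destination, no competing visual stimulus, and no other reason to favour one side. The fixed bar supplies the first, and the blank and counterbalanced central icons supply the second. Subtraction removes any constant side bias.

Valence is less neutral than an arbitrary target, though, because right-handers tend to associate right with good. To inflate my number materially, that association would have to move the eyes, unprompted, by a sizeable fraction of the shift produced by a bar used 180 times. Such associations are generally weak and show mainly when a task calls for lateral judgements. I'd expect the practised mapping to dominate, although reversing the bar for half the students would measure any remainder.

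I also wonder whether averaging hides a late pull. It could understate the peak, particularly over 9 seconds, but it still gives the average displacement I've defined.

So I expect the difference at 100% reliability to fairly reflect the anticipated response's mean pull at each delay, and I'd book the tracker. The 50% icons predict neither valence, so splitting those trials by the subsequent image should give about zero.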